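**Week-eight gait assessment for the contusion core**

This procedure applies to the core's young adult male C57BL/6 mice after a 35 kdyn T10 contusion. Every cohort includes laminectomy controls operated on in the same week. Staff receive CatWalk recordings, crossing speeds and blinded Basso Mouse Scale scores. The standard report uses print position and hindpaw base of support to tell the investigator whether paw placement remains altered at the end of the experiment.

Placement measures can miss a mild injury when uninjured animals already walk abnormally. That happens in A/J mice, for which girdle and four-paw support are better candidates. The core uses C57BL/6 mice, whose baseline gait is orderly enough for placement changes to show, so prepare the standard report.

1. **Confirm plantar stepping.** The software needs prints from the soles, and a dragged paw cannot give a meaningful placement value. Record any animal excluded for this reason.

2. **Select at least three uninterrupted crossings per mouse.** Stopping, rearing and turning distort distances. Correct mislabeled paws before learning the group assignments.

3. **Export print position.** This is the distance between a hindpaw print and the preceding forepaw print on the same side. It tends to increase after injury as the hindpaw follows the forepaw less closely.

4. **Export hindpaw base of support.** This is the average width between the left and right hindpaws. Injured mice of this strain tend to adopt a wider stance.

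5. **Average within each animal.** Crossings from one mouse are not independent, and counting them separately exaggerates precision.

6. **Compare with the cohort's laminectomy controls.** Use two-sided tests and report differences with confidence intervals. Concurrent controls account for age, handling, surgery and equipment settings.

7. **Repeat the analysis with speed as a covariate.** Many gait measures vary with pace, so the investigator needs to know whether slower walking explains a difference.

8. **Present the Basso scores alongside the gait results.** These mice often recover to near the top of the scale after a mild impact while retaining placement changes. A null gait result does not cancel a persistent open-field deficit.

9. **Save the standard deviations and differences for planning.** The next cohort needs about 16 × (SD/difference)² mice per group for 80% power at two-sided α = 0.05. Use the core's own estimates, since exact values vary between laboratories.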